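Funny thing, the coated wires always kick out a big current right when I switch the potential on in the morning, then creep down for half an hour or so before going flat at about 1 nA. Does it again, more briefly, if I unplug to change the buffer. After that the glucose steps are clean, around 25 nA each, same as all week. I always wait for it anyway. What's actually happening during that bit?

That's normal settling as the electrode adjusts to the applied potential, and a few things overlap:

- The initial spike charges the electrical double layer, like a capacitor, and is mostly over within seconds.
- The long tail is largely the platinum growing a thin surface oxide, which slows as it builds.
- Oxidizable material in or near the coating, including any leftover peroxide, also gets used up.

A short unplugging only partly undoes this, so it recovers faster than after a night off. With a 1 nA baseline and steady 25 nA steps, your sensors are fine, and waiting is exactly right. To save time, switch on while you set up, and change buffer by adding and withdrawing it with all the electrodes submerged and connected.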